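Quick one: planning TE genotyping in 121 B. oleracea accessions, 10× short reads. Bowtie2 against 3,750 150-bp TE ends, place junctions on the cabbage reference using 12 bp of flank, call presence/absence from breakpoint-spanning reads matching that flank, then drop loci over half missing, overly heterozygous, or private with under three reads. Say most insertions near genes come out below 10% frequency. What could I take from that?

The number I'd check first is the 12 bp flank. There are about 17 million possible 12-mers, against roughly a billion positions on both strands of the cabbage genome. A typical flank therefore matches around 60 places by chance, before allowing for repeats and the ancient triplication. Picking one hit would usually misplace the insertion, making "near genes" unreliable, while demanding unique hits would leave a small, odd subset.

You might hope the errors cancel because every accession gets the same treatment, but the two alleles face different tests. Presence needs the flank joined to a TE end, which is fairly specific. Absence needs the flank continuing into non-TE sequence, which unrelated loci can supply. Even checking the reference continuation won't help at a misplaced site, since nearly everyone really is empty there. True carriers then look heterozygous or absent, pushing frequencies down.

Your filters could strengthen that bias. Common insertions would produce many false heterozygotes and be discarded, while rare ones would pass. The three-read rule won't catch systematic misplacement.

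So I wouldn't take that result as evidence of rarity near genes, recent activity or purifying selection. Many insertions may truly be rare, but this pipeline could produce the pattern by itself. Place junctions with the whole non-TE part of each read, ideally at least 30–50 bp plus its mate, and require unique mapping for both alleles. Check some calls by PCR or against assemblies, then compare near-gene and distant insertions of similar family and mappability.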